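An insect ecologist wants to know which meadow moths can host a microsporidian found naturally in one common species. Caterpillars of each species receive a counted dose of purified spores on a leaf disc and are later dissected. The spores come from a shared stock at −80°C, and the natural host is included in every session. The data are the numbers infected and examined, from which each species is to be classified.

The usual rule accepts a negative whenever the natural host becomes infected, but that control can pass with badly weakened spores.

To see why, take a simple model in which spores act independently. The infection probability is P = 1 − exp(−Dsa), where D is dose, s is the chance that one fresh spore establishes in that host, and a is the activity remaining after storage.

In a permissive host, Ds is large, so P stays near one even when a falls substantially. In a marginal host, P is approximately Dsa, so infections dwindle with a and can vanish from the sample. Zero infections among n caterpillars bounds P below roughly 3/n with 95% confidence, but cannot bound s while a is unknown.

The remedy is to remove storage. Purify from live hosts, count, and feed all species equal doses that day, with permissive and spore-free controls. Keep frozen-stock positives and repeat every negative fresh.

This model is illustrative, and extra spores may not compensate. Evidence for the loss is scant and comes from nematodes, so check it by testing one preparation before and after storage in your least susceptible confirmed host.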